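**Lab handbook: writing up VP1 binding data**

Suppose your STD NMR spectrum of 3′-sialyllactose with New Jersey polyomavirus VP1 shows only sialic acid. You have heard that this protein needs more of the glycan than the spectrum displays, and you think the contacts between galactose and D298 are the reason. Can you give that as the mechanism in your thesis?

Only as the likely one.

1. State the effect firmly. Galactose gives no STD signal yet supplies nearly a third of the buried interface, and sialic acid's methyl glycoside shows no detectable binding at 2 mM.
2. Run that glycoside and 6′-sialyllactose alongside 3′-sialyllactose, because your spectrum alone cannot show whether one sugar suffices.
3. Keep cause separate from observation, because the contacts' contribution to affinity is unproven. Write, "Detectable binding under these conditions requires the α2,3-linked portion beyond sialic acid, probably because galactose contacts D298."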